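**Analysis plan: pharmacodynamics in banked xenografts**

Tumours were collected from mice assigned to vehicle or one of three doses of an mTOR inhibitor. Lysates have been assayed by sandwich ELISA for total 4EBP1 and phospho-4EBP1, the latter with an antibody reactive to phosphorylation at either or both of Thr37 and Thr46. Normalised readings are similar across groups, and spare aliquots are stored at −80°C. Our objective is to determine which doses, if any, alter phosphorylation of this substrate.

**Rationale.** Level ELISA readings can arise either because nothing changes or because doubly phosphorylated protein becomes singly phosphorylated protein, which the plate also counts. Direct evidence of such masking is sparse, so we will distinguish these explanations experimentally.

**Measurement.** We will digest 200 µg per tumour, preserving the epitope and both sites on one peptide, and add fixed quantities of heavy standards for each form. Desalted peptides will be enriched on beads bearing the ELISA's phospho-antibody and resolved by MALDI mass spectrometry. An unmodified 4EBP1 peptide, with its own standard and beads, will measure abundance.

**Endpoints.** Each form's endogenous/standard ratio will be divided by that of the unmodified peptide, then expressed relative to the vehicle group. The double form is the primary endpoint and the single form is secondary. They will never be summed. Confidence intervals will use the mouse as the unit, with duplicate captures estimating technical variation.

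**Interpretation.** A reduced double form will count as a response regardless of the ELISA. We will infer neither occupancy nor site identity from peak intensities.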